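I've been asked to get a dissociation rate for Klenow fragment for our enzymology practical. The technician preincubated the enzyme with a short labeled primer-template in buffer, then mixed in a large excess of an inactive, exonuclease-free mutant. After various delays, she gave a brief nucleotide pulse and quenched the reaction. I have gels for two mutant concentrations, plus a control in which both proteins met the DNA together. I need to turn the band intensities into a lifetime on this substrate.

Can I treat the mutant as a simple trap? That becomes unsafe in replisomes, where it may stabilize the helicase and prolong synthesis without removing the resident enzyme. These tubes hold only polymerase and primer-template, so there is no helicase to stabilize, and the standard analysis is right.

I'll subtract the control's background and fit the extended fraction to A·exp(−kt), where A is the starting amplitude and t is the delay. If the two trap concentrations agree, as routinely required, I'll report k as the dissociation rate and 1/k as the lifetime.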